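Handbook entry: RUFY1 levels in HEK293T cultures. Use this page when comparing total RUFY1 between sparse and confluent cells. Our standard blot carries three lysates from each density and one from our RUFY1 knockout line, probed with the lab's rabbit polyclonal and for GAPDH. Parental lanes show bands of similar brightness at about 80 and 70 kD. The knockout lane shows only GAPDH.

1. Look at the knockout lane first. Summing misleads when a band persists without RUFY1, as the 70 kD band seen with sc-398740 does after knockdown in HeLa. Our polyclonal loses both bands, so both count.
2. Subtract local background from each band and add the two signals, because both isoforms contribute to the total.
3. Divide the sum by GAPDH to correct for loading.
4. Divide by the mean ratio of the sparse cultures on that membrane to set the baseline, and report the fold change as total RUFY1.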